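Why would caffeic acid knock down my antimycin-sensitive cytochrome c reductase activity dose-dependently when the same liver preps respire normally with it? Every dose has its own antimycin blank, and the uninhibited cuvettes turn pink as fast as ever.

Most likely your antimycin blank is rising with dose, because catechols like caffeic acid reduce cytochrome c directly and may also carry electrons to it from the quinol. Even dose-matched blanks only correct for this if it runs equally fast with the enzyme working or blocked, which can fail when both compete for the same substrates. The total rate then looks unchanged while the difference shrinks. Normal respiration fits this, although spare complex III capacity can hide modest inhibition.

To check, plot the initial total rate, antimycin rate and their difference against dose in the same units, with confidence intervals for changes from each prep's vehicle. A steady total with a rising blank suggests interference, while a falling total leaves room for inhibition too. I'd also expect higher starting absorbances as the dose rises. Then test your top dose without liver, using cytochrome c alone, quinol alone and both together. A negative result doesn't exclude a bypass that needs mitochondrial material.

For the next run, make the caffeic acid fresh, add cytochrome c last and fit the first 10 to 20 seconds. Use less protein if the traces bend early. Dropping to pH 7.0 slows the chemical reaction, but run controls at the same pH.

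If the blank still dominates, preincubate the mitochondria with caffeic acid, then pellet and wash them before assaying, alongside washed vehicle controls. That only detects persistent inhibition, so for a reversible effect, measure uncoupled succinate respiration with rotenone present, comparing antimycin titrations with and without caffeic acid. I wouldn't report the current curve as complex III inhibition. If the blank explains the loss, show all three rates and say that the sensitive rate fell because the insensitive rate rose, suggesting nonspecific electron transfer.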